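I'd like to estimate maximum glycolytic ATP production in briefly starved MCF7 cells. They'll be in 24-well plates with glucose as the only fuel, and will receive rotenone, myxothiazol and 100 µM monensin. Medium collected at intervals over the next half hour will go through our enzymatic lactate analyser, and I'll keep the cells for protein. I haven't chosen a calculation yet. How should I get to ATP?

Turning a whole signal into one pathway's output is risky when the measurement lumps different sources together. Counting fertilised coral eggs, for instance, can overstate mating between colonies because self-fertilised eggs are counted too. With your drugs, the corresponding trouble arises in pH-based assays, where even sugar-free cells can register 15–18% of the glucose capacity, probably from other acid or overestimated acidification.

Either error needs acidification to be the readout. Your analyser measures lactate itself, so stray protons never enter the calculation.

Use the ordinary conversion. Turn concentrations into amounts released, allowing for the volume removed at each sampling, and fit the linear portion against time. Count one ATP per lactate, since each glucose yields two of each, and divide by protein to report pmol ATP/min/µg.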